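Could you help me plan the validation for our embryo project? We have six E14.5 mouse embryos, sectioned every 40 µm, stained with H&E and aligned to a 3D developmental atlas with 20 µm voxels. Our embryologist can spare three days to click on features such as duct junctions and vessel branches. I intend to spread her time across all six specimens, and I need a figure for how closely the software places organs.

Keep one of those days for an artificial embryo whose mapping you know. On real specimens, landmark distances mix her error with the software's, and hers may be much the larger. Clicking twice will not expose a junction she always places on the wrong section.

1. Ask her to define about 20 widely spread atlas landmarks, a.
2. Cut the atlas digitally every 40 µm at your usual tilt, dropping partial slices.
3. Jitter each slice, initially by up to 2.5° and 10 pixels. Add warps from your real registrations and change the contrast. Save the true mapping back to the atlas, G, and each landmark's nearest-section position, s. Check that G(s) lies within 20 µm of a.
4. Run the unchanged software, including its angle and plane search, to obtain T.
5. Collect her marks, h, on the unregistered simulation and several real embryos. She chooses sections and sees no transforms or results.

Report her error |G(h) − a|, the software's |T(s) − G(s)| and the combination |T(h) − a| in micrometres. Real embryos yield only the combination. If that resembles her error, your validation probably cannot resolve anything finer. The simulated software error is a best case, because the anatomy matches perfectly and nothing is torn.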